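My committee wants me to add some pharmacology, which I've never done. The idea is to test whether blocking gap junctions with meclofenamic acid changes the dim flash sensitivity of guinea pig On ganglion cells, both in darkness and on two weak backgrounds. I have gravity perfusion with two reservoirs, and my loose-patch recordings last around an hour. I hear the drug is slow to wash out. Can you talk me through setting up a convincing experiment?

I'd treat the drug as irreversible and compare each cell before and after application, with interleaved vehicle controls on the same schedule. Use one cell per fresh piece, aiming initially for six to eight per group across several animals.

Put Ames' in one reservoir and Ames' with fresh 100 µM sodium meclofenamate, which is water soluble, in the other. Match bubbling, temperature and flow. Allow 15 minutes for baseline, 20 for wash-in and 15 to repeat the measurements. Run darkness first, then ascending backgrounds, with about 20 repeats of three or four flash strengths. Track wash-in with a dim probe in darkness, and add brighter flashes if sensitivity falls. Compare the change in log threshold between groups at each background.

Expect a substantial loss in darkness, since rod signals reach On cone bipolar cells through AII amacrine gap junctions. However, meclofenamate also affects potassium channels and can compromise health with long exposures. Finish with a bright, cone-driven flash to show that the cell still responds. If the committee wants more, try a second blocker such as 18β-glycyrrhetinic acid, or confirm uncoupling with Neurobiotin.

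Pilot two or three cells to check that the effect plateaus in time, and flush the chamber and shared tubing thoroughly between pieces so that carryover doesn't contaminate your next baseline. Pilot the vehicle too, since even weak backgrounds can alter later dark responses in primate On parasol cells, and might in guinea pig. If dark responses shift while those on backgrounds hold steady, run the dark comparison in separate pieces that never see a background.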